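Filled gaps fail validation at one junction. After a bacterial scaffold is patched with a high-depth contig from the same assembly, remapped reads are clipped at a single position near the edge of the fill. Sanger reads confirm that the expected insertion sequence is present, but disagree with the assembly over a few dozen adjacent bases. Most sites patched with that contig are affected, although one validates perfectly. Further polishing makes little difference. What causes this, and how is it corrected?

The contig is most likely a collapsed consensus of several insertion sequence copies, with one copy's flanking DNA attached to its end. That copy validates, while the others inherit the wrong flank, which polishing misses because the disagreeing reads are clipped.

1. Align the discrepant bases to the flank of the site that validates. A match confirms the cause.
2. Trim the contig to the element's boundaries, using its terminal inverted repeats or ISfinder.
3. Rebuild each junction from Sanger reads or pairs anchored in unique sequence, preserving that site's own target duplication, if present.
4. Remap and check that the clipping disappears.

If the bases don't match, reassemble each site locally or sequence a spanning PCR product, which also captures internal differences between copies.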